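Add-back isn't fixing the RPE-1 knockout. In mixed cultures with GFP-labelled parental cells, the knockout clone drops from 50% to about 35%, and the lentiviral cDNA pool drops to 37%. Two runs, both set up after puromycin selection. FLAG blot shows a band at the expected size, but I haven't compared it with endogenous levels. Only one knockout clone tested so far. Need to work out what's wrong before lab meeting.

My best bet is that the growth defect belongs to the clone and has little to do with the gene. With two runs, 35% versus 37% is no evidence of rescue, and a single clone can easily grow more slowly than its parental population.

The most direct test is to compete fresh knockout pools, made with two independent guides, against the GFP parentals, checking editing efficiency and including a control guide. If only the knockouts drop, the phenotype is real and the add-back is at fault. If none drops, it's clonal or off-target. If the control drops too, the GFP line probably just grows faster.

The next suspect is expression, since a FLAG band says little about dose or how many cells express it. I'll blot parental, knockout and add-back cells with an antibody against the protein itself, and stain for FLAG. Many hTERT RPE-1 lines are already puromycin resistant, so the pool could be largely untransduced. If so, I'll switch to blasticidin or sorting, and if the dose is wrong, change the promoter. If expression looks right, I'll try untagged cDNA and check the isoform, plus guide resistance if Cas9 is still present.

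Before lab meeting, I'll do the blot and staining, put untransduced cells in puromycin, and start unlabelled versus GFP parentals. I'll present the defect as provisional, from one clone.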